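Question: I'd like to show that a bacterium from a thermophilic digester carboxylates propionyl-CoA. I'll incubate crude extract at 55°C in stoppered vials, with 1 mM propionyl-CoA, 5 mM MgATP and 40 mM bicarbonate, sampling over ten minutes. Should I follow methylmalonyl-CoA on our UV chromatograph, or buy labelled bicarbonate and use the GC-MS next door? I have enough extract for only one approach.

Best answer: The choice turns on what happens to your product between its formation and your sampling. Chemistry doesn't pause at the compound you care about, and with time a mixture holds less of that compound and more of its descendants. Even sediment samples poisoned for storage can keep turning labelled substrate into carbon dioxide, so that the analyst partly measures the wait.

Your incubation is that wait, with methylmalonyl-CoA as the disappearing material. UV detection follows the CoA portion, and loses sight of the newly fixed carbon once the two separate. You might spend all your extract on a false negative.

Take the GC-MS route, and aim it first at [¹³C]methylmalonate. Hot crude extract can hydrolyse the thioester faster than it accumulates, and since that needs no downstream metabolism, succinate may stay unlabelled. Dry your stopped 0, 5 and 10 minute samples under nitrogen and silylate with MTBSTFA. Locate methylmalonate and succinate with standards, as their masses are identical. From methylmalonate's m/z 290 signal, subtract the natural contribution, roughly 24% of m/z 289. Then look for a rise that disappears when you omit ATP or propionyl-CoA.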